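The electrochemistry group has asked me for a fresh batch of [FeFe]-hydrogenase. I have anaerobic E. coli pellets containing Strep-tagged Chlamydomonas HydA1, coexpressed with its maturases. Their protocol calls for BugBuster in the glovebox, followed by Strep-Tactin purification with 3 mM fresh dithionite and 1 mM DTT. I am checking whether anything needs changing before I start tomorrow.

Detergent extraction would concern me with a multisubunit hydrogenase, which can come off the column looking fine while having lost nearly all its activity. HydA1, however, is a single polypeptide with no partner subunits or flavin to lose, and it is known to stay highly active after BugBuster lysis. I have no reason to switch to sonication. I will follow their protocol as written, make up the dithionite that morning, and run the usual specific activity measurement before handing over the batch.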